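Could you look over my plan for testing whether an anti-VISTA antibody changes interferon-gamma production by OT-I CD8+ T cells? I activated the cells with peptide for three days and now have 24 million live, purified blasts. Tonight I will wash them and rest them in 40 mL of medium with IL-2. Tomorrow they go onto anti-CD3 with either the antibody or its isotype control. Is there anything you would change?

Change tonight's volume. Mouse CD8+ blasts reseeded below roughly 3 × 10⁶/mL lose surface VISTA within a day, so your rest at 0.6 × 10⁶/mL could leave the antibody nothing to bind. Activation often gets blamed, but dense blasts keep VISTA for at least three days.

Divide your live count by 3 × 10⁶/mL, which allows at most 8 mL. Plate that in 96-well plates and stay equally dense during restimulation. This threshold comes from one laboratory, so stain untreated wells tonight, at dosing and at harvest before believing a negative result.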